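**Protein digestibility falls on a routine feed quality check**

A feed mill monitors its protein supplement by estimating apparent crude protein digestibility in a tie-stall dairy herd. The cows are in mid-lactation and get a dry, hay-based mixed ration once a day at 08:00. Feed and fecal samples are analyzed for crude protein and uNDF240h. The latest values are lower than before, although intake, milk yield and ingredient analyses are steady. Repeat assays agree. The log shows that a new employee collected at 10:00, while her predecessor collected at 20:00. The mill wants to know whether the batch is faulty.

**Likely cause.** Collection has moved from the top of a daily cycle to the bottom. With one morning delivery of a dry ration, fecal uNDF240h is generally lowest during the next four hours and near its peak about 12 hours after feeding. The calculation treats a sample poor in this indigestible fiber marker as evidence of poor digestion. This affects crude protein as well as fiber digestibility. Repeating the assay, or collecting on more mornings, cannot remove it.

**Remedy.**

1. Convert every logged time to hours since feeding. The earlier results, at hour 12, may be high, and the latest, at hour 2, may be low. Returning to 20:00 would not give a daily mean.
2. Resample on three days at 16:00, which is hour 8. Alternatively, collect at 20:00 and again at the 08:00 delivery, and average those hour 12 and hour 24 results.
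3. To save analyses, combine equal dry weights of each cow's samples. Keep the evening and morning material separate if you want to see the approximate daily range.
4. Analyze feed and feces, expressing all concentrations on a dry matter basis.
5. Calculate protein digestibility (%) as 100 × [1 − (feed marker / fecal marker) × (fecal protein / feed protein)].
6. Compare batches only on matching schedules. If a separate set of fresh 20:00 samples agrees with the old records, timing probably explains the fall.
7. Annotate old results with the likely direction of bias. Do not apply a fixed correction.

**Confirming the fix.** The recommended hours come from sparse evidence. Sample several cows at 2–3 hour intervals through the day and night, pool by cow, and compare with the shortcut. Adjust the hour if it reads consistently high or low.

**When this may not apply.** Silage, evening or repeated feeding, competition at the bunk and early lactation may shift the cycle. Measure the daily curve first in those herds.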